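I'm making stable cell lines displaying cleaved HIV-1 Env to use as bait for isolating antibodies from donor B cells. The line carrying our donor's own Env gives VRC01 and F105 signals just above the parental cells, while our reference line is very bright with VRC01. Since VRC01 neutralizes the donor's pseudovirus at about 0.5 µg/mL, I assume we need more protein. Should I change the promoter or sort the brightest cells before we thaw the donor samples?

Stain the existing line with 2G12 and PGT121 before you rebuild or sort it. If either is bright, you already have plenty of Env. Glycan shielding at the CD4 binding site can nearly abolish VRC01 staining despite neutralization at your concentration, so neither that stain nor its ratio to F105 can disqualify your bait.

Then titrate PGT151, PGT145 and the non-neutralizers F105, b6 and 39F. Subtract parental-cell background and express each reading relative to the similarly corrected expression marker. Against cleaved and uncleaved controls, you want high PGT151 and low non-neutralizer values. High non-neutralizer values mean open or uncleaved bait, while low values for everything leave the question unsettled.

Before thawing samples, verify that a cleavage-defective version gains non-neutralizer binding at similar expression, and that immunoprecipitated surface Env is mostly gp120.

If you want CD4-binding-site antibodies and this Env carries the 197 glycan, try an N197D bait. It may recover VRC01 staining, though evidence covers very few Envs. Use it only if quaternary antibodies still bind and 17b stays low.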